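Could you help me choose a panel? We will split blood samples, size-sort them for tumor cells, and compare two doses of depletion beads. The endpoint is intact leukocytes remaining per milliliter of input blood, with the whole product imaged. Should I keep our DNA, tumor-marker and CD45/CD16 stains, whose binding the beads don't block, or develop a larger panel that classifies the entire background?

Donor variation would be most people's concern, but splitting each sample takes care of it.

A short panel leaves some DNA-positive objects unnamed, which causes trouble when you guess their identity or put them in a denominator. After this enrichment, the largest group can be bare nuclei, which have no surface antigens and are easily mistaken for the less numerous erythroblasts. A full inventory would need concanavalin A to mark them, plus glycophorin A and CD41.

You may have plenty, but your numerator is positively stained leukocytes and your denominator is blood volume. Bare nuclei enter neither. Keep the existing panel, and compare leukocytes per milliliter between doses within each donor.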